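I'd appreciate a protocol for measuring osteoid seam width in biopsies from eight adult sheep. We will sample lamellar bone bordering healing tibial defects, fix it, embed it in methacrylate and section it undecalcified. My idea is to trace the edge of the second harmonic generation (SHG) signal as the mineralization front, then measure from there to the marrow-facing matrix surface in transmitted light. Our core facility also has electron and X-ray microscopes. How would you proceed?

Your proposed starting line would make the seams too narrow. Deep osteoid produces SHG, placing the signal's edge something like 8 µm outside the mineral. Tracing only the brightest matrix won't rescue the measurement, because this layer can outshine bone even though its fibrils are sparse.

Begin with a few sections.

1. Cut at 4 µm and remove the resin. Excitation at 910 nm with detection at 450–460 nm is a workable setup. Keep the detector below saturation and capture transmitted light too.
2. View the seams while rotating crossed polarizers. Birefringent bands continuous with the lamellae identify deep osteoid. Superficial osteoid lacks birefringence, but belongs in your total width.
3. Acquire a calcium map or backscattered electron image of each section you imaged. The next section in the ribbon has different structure. Leave any decalcification until afterward.
4. Bring the images into register using interior features. With X-ray fluorescence, iron picks out marrow and zinc picks out mineralized bone. High-energy backscatter does not show osteoid, so forcing the outer contours together would hide the gap you need to see.
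5. Trace the mineral and SHG edges separately, and measure their separation. Mineral climbs over approximately 10 µm, so choose one rule for the front, such as half the bone plateau, and apply it throughout.
6. If you want to describe brightness, subtract background and divide osteoid intensity by bone intensity at matching lamellar orientation, outside that gradient. Call your osteoid brighter only when the result is greater than one.

Avoid simply adding 8 µm to every width, as that figure is only a rough guide. If the pilot shows SHG running beyond the mineral, try the registered maps as your source for the front in all eight animals, and measure perpendicularly from that front to the matrix surface.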